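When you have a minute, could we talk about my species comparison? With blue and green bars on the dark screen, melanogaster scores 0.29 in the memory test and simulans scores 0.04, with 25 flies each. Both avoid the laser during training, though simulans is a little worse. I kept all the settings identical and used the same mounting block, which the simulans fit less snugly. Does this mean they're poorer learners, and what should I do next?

Not yet. The simulans show little memory in this assay, but I'd suspect the mounting before concluding that they learn less well. Avoiding the laser doesn't settle it, because flies can escape heat without learning the colors.

I'd consider these causes, in order:

1. The loose fit changes their posture. A fly that shifts in the block can end up with its head tilted or pushed back, altering its view and steering. On a dark screen, melanogaster seems to learn colored bars best about 20 degrees above the eye's equator, so a head tipped up can put them too low for memory. Simulans may have a different optimum. Compare head pitch in side photographs of about ten flies per species, then shim the block or make a smaller groove so that heads are glued in their resting position and sit level in the rig.

2. The colors look different to them. Identical settings needn't give equal apparent brightness. Check that each species responds to a single blue bar and a single green one (on black, they may turn away), and adjust intensities until pretest preference is near zero.

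3. The heat dose is wrong. Simulans is generally less heat tolerant, and a smaller fly may sit differently in the beam. Check the aim and try about 20% less and more power. Flight that weakens during training suggests too much heat, while slow escapes with steady flight suggest too little.

Start with the photographs and your existing flight logs, which should take an afternoon. Then run simulans mounted in the old and fitted blocks alongside melanogaster, interleaved across days. Aim for 25 to 30 per group, matched for age and sex, with each color punished in half the flies. Have someone code the preps, and compare the groups directly with confidence intervals, since individual scores are noisy.

If the fitted block restores memory, you have your explanation. If not, try the bars 10 to 20 degrees higher and lower. If neither that nor the light and heat adjustments help, try bar orientation or odor conditioning. Normal learning there would point to something specific to this task. A deficit across tasks would support poorer learning, though I'd want two or three strains of each before calling it a species difference.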